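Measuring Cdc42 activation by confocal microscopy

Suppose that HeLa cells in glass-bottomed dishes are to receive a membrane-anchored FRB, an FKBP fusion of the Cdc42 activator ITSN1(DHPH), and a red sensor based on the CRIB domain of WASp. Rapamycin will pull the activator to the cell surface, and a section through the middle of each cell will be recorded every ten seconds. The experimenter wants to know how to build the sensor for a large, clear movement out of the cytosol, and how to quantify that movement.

Build the sensor from one WASp CRIB domain fused to dimericTomato. A lone domain on a monomeric tag starts in the cytosol and moves to the membrane on stimulation, and the dimeric tag makes that response about twice as large.

The tempting alternative is to join two domains end to end. In HeLa cells that express the recruitable activator, however, this tandem already outlines the plasma membrane in the first frame. Part of the movement one hoped to record has therefore taken place before the experiment begins. Possible reasons are a lipid affinity strengthened by repetition and the detection of Cdc42 that is already active. Whichever applies, the dimericTomato format partly prevents the problem. So does a sandwich with one domain on each side of the fluorescent protein, although it improves the response less.

Transfect the sensor together with the anchor, the activator and a plasma membrane marker in a separate color. Record several resting frames, add rapamycin to a final concentration of 100 nM, and continue for about five minutes with unchanged settings.

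Inspect the marker channel and set aside cells whose shape changes enough to affect the measurement. In each remaining cell, draw a region of cytosol clear of the nucleus and the edge. Subtract the intensity of a cell-free region from both the resting and the final reading, then calculate:

Cytosolic depletion (%) = 100 × (1 − after/before)

A corrected intensity falling from 900 to 600 would, for example, give 33%, which is about what to expect from this sensor.

Although WASp CRIB can bind overexpressed active Rac1, the dimer responds to activation of endogenous Cdc42 and not of endogenous Rac or Rho. These cells contain no added Rac1, so read cytosolic loss in a cell of stable shape as Cdc42 activation.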